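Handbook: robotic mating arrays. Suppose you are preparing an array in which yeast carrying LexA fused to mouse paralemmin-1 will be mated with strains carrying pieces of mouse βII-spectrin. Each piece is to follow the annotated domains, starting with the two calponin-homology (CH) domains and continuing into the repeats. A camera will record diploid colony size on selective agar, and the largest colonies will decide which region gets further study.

A quick ranking would underrate the N-terminal region, because preys cut between domains retain a helix that suppresses their signal.

1. Array residues 185–411. Dropping both CH1 and CH2's first helix gives a strong signal.
2. Pin 169–411 alongside. It keeps CH2 whole and signals weakly, revealing the helix's effect.
3. Mate both with empty bait vector, and discard any cut prey that grows, since that growth needs no paralemmin.
4. Blot both, because scarcity can mimic inhibition.
5. With clean controls and similar levels, score the region from 185–411.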